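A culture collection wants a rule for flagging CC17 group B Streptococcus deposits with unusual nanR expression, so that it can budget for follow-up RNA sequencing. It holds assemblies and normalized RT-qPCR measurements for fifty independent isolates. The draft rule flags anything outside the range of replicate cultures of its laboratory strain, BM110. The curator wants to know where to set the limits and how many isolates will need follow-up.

The limits depend on what generates the baseline, so begin there.

1. Clonality describes the core genome, while restriction-modification systems can vary within a clone. In CC17, SagCOH1II destroys incoming DNA and increases nanR transcription through upstream methylation. BM110 lacks it, which makes the strain both easy to transform and as low in nanR as a mutant with the system deleted.

2. Let noncarriers express nanR at level L and carriers at F × L, where F exceeds one. Dividing by BM110's level gives about one for noncarriers and F for carriers.

3. At full efficiency, each PCR cycle doubles the product. A carrier's normalized Cq therefore lies log2(F) cycles below BM110's.

4. With prevalence p, n independent isolates include about n × p carriers. Here p is roughly 0.9, giving 45 of 50. If the shift exceeds the draft limits, the rule flags about 45 ordinary deposits. More BM110 replicates cannot correct a misplaced baseline.

5. Each isolate must therefore be classified first. Search its assembly for intact system genes, and digest its DNA with an enzyme blocked by that methylation. Carrier DNA should survive, while noncarrier DNA should be cut.

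6. Prevalence does not determine F. Run cDNA dilution series on a carrier and a noncarrier, choose working dilutions, and retain both as run controls. With ΔCq defined as nanR Cq minus reference-gene Cq, estimate F = 2^(noncarrier ΔCq − carrier ΔCq).

7. Set carrier limits from the spread among carrier isolates, and compare noncarriers with BM110. Budget follow-up for deposits that reproducibly depart from their own group.

Evidence from natural CC17 noncarriers is thin, so check that yours cluster with BM110, and seek another cause if they do not. These limits apply to nanR alone, since most genes are unaffected by the system in rich broth.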